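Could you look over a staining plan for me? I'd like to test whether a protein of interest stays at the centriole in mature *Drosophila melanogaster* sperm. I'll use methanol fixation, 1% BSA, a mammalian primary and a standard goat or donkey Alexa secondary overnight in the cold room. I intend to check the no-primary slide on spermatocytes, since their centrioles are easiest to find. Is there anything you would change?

I would change the secondary and the cells you use for the control. Under your conditions, most goat and donkey IgG conjugates label the base of the mature sperm nucleus by themselves, mimicking a centriolar protein. Spermatocytes and early spermatids can be blank with the same reagent, so your control could pass while your result is false.

First, get a chicken IgY or alpaca VHH secondary against your primary's species, as these avoid the background. Read the host entry in the catalog, because a donkey anti-chicken is still IgG.

Second, prepare mature sperm with secondary alone and with no antibody, and photograph them under identical conditions. A nuclear-base spot confined to the secondary slide is the artifact. This pair will also tell you whether any older stains are affected, if you use their secondary.

Third, keep your mammalian primary, but test it against matched nonimmune IgG, since omitting it cannot show that it is specific. Go ahead with IgY or VHH, and make every background judgment on mature sperm.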